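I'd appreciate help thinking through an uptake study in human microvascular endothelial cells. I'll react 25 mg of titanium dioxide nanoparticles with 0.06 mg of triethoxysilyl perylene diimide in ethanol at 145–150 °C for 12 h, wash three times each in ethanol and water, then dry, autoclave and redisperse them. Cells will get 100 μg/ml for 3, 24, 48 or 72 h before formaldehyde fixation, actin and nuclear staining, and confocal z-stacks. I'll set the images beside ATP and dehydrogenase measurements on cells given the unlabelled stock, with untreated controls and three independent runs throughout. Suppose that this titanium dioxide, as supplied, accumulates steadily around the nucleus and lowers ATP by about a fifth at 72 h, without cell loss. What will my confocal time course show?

Let's first ask whether the label makes this a different particle. We have 0.06 mg on 25 mg, or 0.24% by mass at most. Assuming roughly 50 m²/g, that is about one dye molecule per 30 nm², covering only a few percent of the surface. In medium, adsorbed proteins will cover both versions. At 100 μg/ml of particles, we add at most 0.24 μg/ml of dye, anchored to a solid. To alter metabolism or trafficking appreciably, it would need to be very potent or dominate the surface, and neither is likely.

Next we have the processing. A temperature of 150 °C is far too low to change the crystal phase or sinter the cores. Drying and autoclaving can increase clumping, which could shift the early delivery rate, but both stocks will agglomerate in medium anyway, and endothelial cells take up such agglomerates readily. Comparing their sizes after redispersion is sensible, although we would need coarse, undispersible lumps to change the overall pattern.

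Finally, could we be following detached dye, or lose the signal? The silane anchors the label, six washes remove most unbound material, and perylene diimides are very stable to heat and light. Titanium dioxide may quench some emission, but each endosome concentrates many particles, so we should still see them.

We should therefore see the accumulation that you describe. At 3 h, we expect scattered puncta, some on the surface and some inside. By 24 h, there should be clear perinuclear clusters, becoming denser at 48 and 72 h, consistent with late endosomes and lysosomes. The z-stacks should show them outside the nucleus, in an intact cell layer with no obvious cell loss. The one-fifth fall in ATP need not be visible morphologically, and we can reasonably set these images beside the measurements from the unlabelled stock.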